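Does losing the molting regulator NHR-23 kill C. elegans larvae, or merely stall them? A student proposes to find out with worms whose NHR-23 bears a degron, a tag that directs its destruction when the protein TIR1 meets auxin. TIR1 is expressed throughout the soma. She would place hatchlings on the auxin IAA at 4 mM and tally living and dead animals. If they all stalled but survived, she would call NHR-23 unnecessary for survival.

Start from what generates the tally. The fraction dead is deaths divided by animals scored, for one target under one compound. To make it a statement about the target alone, the compound must drop out.

It does not. In worms with somatic TIR1, NHR-23 depletion arrests larvae on both IAA and the synthetic auxin K-NAA, but kills some only on K-NAA. Nor can K-NAA serve as a universal substitute, since at 4 mM it misses the arrest that IAA produces in most NHR-25-depleted larvae.

It follows that she needs a fraction for each auxin. She should distribute synchronized hatchlings over 4 mM IAA, equivalent ethanol solvent, 4 mM K-NAA and ordinary plates. To separate depletion from poisoning, she should duplicate the set with untagged TIR1 worms. She should track at least 100 per condition for four days, repeat discrepancies on new plates and report each fraction.

"Can I count on two auxins to reveal everything?" she asks. "What if neither kills my worms?"

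No, the pair catches defects that one misses, but has no guarantee of catching them all. If neither kills, measure depletion at that dose and stage. Detectable protein leaves the question open, and undetectable amounts could still sustain life. In that event, examine a null allele before claiming that survival is independent of NHR-23.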